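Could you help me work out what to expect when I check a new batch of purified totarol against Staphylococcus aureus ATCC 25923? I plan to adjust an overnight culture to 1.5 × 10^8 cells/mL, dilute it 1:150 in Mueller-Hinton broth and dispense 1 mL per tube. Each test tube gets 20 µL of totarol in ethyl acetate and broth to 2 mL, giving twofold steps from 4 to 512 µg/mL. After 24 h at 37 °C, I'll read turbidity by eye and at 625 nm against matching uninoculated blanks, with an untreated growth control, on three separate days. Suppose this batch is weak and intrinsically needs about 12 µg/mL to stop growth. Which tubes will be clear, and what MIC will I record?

Your cells leave the overnight culture in stationary phase, drop to 1 × 10^6 per mL in fresh broth, and end up at the standard 5 × 10^5 per mL. They spend roughly the first hour or two resuming growth, so a short wait on the bench barely changes the inoculum. Meanwhile, totarol partitions into their membranes, and it should be stable enough to keep acting overnight.

The cells also meet ethyl acetate, briefly concentrated where the drop lands and then at 1% after mixing. Your untreated control won't reveal a solvent effect, but to change the result, the solvent would have to make 8 µg/mL do the work of 12. Stopping S. aureus generally takes several percent, and some will evaporate, so that is unlikely. Mix promptly, use glass because ethyl acetate attacks polystyrene, and add a 1% solvent tube to document this.

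Totarol is also very hydrophobic, so some may precipitate or stick to the wall before reaching a cell. Losing more than a quarter at 16 µg/mL would push the reading to 32. However, broth components help keep it dispersed at that level, and precipitation should mainly affect the highest concentrations, where the cells are already inhibited. Any haze there will also appear in your matching blanks. By 24 hours, cells at 4 and 8 µg/mL should have had time to reach visible density even if slowed, while those at 16 and above remain arrested or dead.

Expect growth in the untreated control and at 4 and 8 µg/mL, and no growth at 16, 32, 64, 128, 256 and 512 µg/mL. Those six tubes will be clear, or at the top end no cloudier than their blanks. You will record an MIC of 16 µg/mL, the first twofold step above 12.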